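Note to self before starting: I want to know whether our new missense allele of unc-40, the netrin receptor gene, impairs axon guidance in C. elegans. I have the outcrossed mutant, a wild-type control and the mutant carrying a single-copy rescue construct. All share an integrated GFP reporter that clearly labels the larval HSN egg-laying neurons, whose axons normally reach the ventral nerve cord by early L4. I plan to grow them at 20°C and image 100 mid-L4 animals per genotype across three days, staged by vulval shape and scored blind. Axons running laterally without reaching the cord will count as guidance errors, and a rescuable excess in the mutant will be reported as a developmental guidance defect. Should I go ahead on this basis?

Scoring guidance from a single late snapshot works when the axon should already have arrived, can be seen clearly, and has had little time to be remodelled. I need to see whether that holds for this mutant.

Could slow development masquerade as misrouting? If I staged by hours, it might. But I am staging by vulval shape, at a point after normal arrival, and my criterion is an axon running laterally. A merely late axon should be short and pointing ventrally, so it would not count.

Could the mutation corrupt the staging itself? I know that unc-40 also contributes to anchor cell invasion, which gives me pause. However, the vulval cells generally still divide and invaginate in these mutants, so mid-L4 should remain recognisable. A small staging error would not turn a ventral trajectory into a lateral one anyway.

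Might the axon have grown correctly and then lost its position? That would be a serious alternative in older adults. Here I am looking only hours after outgrowth, so a developmental error is much the simpler explanation. HSN cell bodies can also be displaced in unc-40 mutants, but my claim is that the allele disrupts guidance during development, without specifying the cell or step where it acts.

The reporter or a background mutation could cause errors too. Yet all three strains share the reporter, the mutant is outcrossed, and single-copy rescue ties any excess to unc-40 with little risk of overexpression. Labelling is clear in larvae, and blind scoring across three days deals with my expectations and with an odd batch of plates.

With 100 animals per genotype, I should readily distinguish something like 15 to 20 percent affected from a few percent in controls. A very weak allele could escape detection, but that would not undermine a positive result.

I am confident that a rescuable excess would mean what I intend to report, so I will go ahead unchanged.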